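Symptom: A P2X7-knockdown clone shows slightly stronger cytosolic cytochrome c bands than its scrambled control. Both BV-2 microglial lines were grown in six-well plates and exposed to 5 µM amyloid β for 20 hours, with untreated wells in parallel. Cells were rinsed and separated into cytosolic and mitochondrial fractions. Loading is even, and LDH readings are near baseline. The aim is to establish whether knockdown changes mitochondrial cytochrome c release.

Rank the lines by mitochondrial loss, and collect their microvesicles whatever the LDH result. Control cells may export more of their released cytochrome c, leaving a weaker cytosolic band despite greater release. Support for this P2X7-dependent loading is only semiquantitative, so verify it in your cultures.

1. Repeat the exposure and keep all media. Spin at 800 × g for 10 minutes at 4°C, adding pelleted cells to the adherent harvest.
2. Spin the supernatant at 10,000 × g, initially for 30 minutes. Lyse the vesicles and add 1 µg of carbonic anhydrase as a loading standard.
3. Count and fractionate the cells, titrating digitonin for each line. Blot known cell equivalents of all three fractions.
4. Normalize mitochondrial cytochrome c to VDAC, provided VDAC is stable, to obtain m. Calculate each line's L = 100 × (1 − m_treated/m_untreated).
5. Report the difference in L with its confidence interval, beside the cytosolic and vesicular signals.

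Probe the vesicle pellet for mitochondrial contamination. If the recovered protein falls short of the loss, assay the remaining medium and report net depletion.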